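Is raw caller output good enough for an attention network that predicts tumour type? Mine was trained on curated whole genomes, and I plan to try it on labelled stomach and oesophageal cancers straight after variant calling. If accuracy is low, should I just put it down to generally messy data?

No. Predict from fully filtered calls, and check for one dominant artefact before blaming general mess. Removing a single context-specific class of false call can close about four-fifths of the accuracy gap with all other failed calls still present.

Find the substitution and context most inflated over training. Using the same model and tumours, score raw calls, filtered calls, and raw calls minus that class's failed calls. If most of the gap closes, always exclude those calls. Otherwise try other classes, then rely on broad filtering.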